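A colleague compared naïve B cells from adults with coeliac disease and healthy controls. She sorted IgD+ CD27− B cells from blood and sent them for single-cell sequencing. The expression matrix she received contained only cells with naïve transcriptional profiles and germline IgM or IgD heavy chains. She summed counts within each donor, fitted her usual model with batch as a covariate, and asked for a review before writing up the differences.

Her analysis can go ahead. Trouble arises when surface staining alone defines naïve cells, because memory cells can enter the gate in proportions that vary with disease. Reports of its extent conflict, so anyone relying on staining should check receptor mutations in their own samples. Here, however, every analysed cell already has an unmutated, unswitched receptor and a naïve profile, so its identity does not rest on the gate. Sorting again with CD20, CD21 and CD24 would only cost cells. She should report her inclusion criteria and write up the comparison.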